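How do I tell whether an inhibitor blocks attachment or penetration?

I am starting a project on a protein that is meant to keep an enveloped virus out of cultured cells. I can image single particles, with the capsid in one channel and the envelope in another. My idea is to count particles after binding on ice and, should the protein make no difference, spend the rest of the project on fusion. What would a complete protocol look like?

Include a particle count at 37°C before you commit to fusion. A lower count on ice would show impaired initial attachment by itself, but an unchanged count may miss something. The warning comes from cytomegalovirus, where the decoy PDGFR-alpha-Fc leaves fibroblasts holding half as many particles in the warm, yet seems not to alter cold binding. That cold observation is slim and was not matched to the warm conditions, and the discrepancy is not established elsewhere, so make the comparison in your own system.

Start by incubating virus for two hours with your protein, with buffer, or with an inactive control protein. Use a single stock, dose and staining procedure, so that these cannot explain a difference between temperatures. Then give each mixture four sets of cells:

- The first gets 20 minutes on ice and is washed and fixed.
- The second gets 90 minutes on ice and is washed and fixed.
- The third gets 20 minutes at 37°C and is washed and fixed.
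- The fourth gets 20 minutes at 37°C, followed by 100 minutes in fresh medium containing the same treatment, and is then fixed.

Count all particles per cell, whether or not they still have an envelope. In the fourth set, also calculate the fraction of capsids that are envelope-free, which is your penetration score. Keep the two numbers apart, because an inhibitor can lower either or both. Relative capsid delivery is approximately (treated count / control count) × (treated penetrated fraction / control penetrated fraction).

Now choose your project. If the third set is low while both cold sets are normal, study attachment, and do so in the warm. If only the fourth is low, look into detachment or degradation. If the first is low but the second has caught up, switch to a shorter cold assay. If all counts are normal but penetration is down, keep the usual binding assay and pursue fusion and the uptake that precedes it.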